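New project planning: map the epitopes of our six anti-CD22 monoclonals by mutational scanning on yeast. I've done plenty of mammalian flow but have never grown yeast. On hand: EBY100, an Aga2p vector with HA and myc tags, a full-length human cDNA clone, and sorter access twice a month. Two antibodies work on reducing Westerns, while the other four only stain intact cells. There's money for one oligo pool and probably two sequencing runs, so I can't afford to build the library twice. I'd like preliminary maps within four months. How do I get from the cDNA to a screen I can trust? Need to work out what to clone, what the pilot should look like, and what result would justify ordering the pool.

Clone a small set of CD22 fragments first, and order the pool only once you know which ones your antibodies bind. The full ectodomain has seven Ig domains, with many disulfides and glycans, and may display poorly. Your two Western-positive antibodies probably see linear epitopes, so the other four are your real test of folding.

Make the mature ectodomain (roughly residues 20 to 687, without signal peptide or transmembrane helix), plus domains 1 to 2, 1 to 3, 2 to 3, 3 to 5 and 5 to 7. Keep domain 1 with domain 2, since a disulfide links them. Check the ends against a predicted structure, because a native signal peptide or a short hydrophobic tail beyond the fold can sharply lower both tags and conformational binding. It may not matter for CD22's tail, but if that looks hydrophobic, also pilot versions ending just after domain 7. In parallel, stain mammalian cells expressing domain deletions to locate each epitope independently.

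Transform EBY100 using lithium acetate and select without tryptophan, assuming the usual TRP1 vector. Grow in SD-CAA at 30°C, then induce in SG-CAA from an OD600 of 0.5 to 1 for 24 to 48 hours at 20°C. Stain a million cells for HA, myc and each antibody at 0.1 to 100 nM, including uninduced, secondary-only and known displayer controls. A tag-negative subpopulation is normal. Choose tag antibodies your secondary won't detect.

I'd order when a fragment gives saturable binding about tenfold over background in two independent inductions, and a mock sort recovers a binding-loss mutant spiked in at 1%. For conformational antibodies, heating the yeast should also reduce binding. Any that fail on yeast are better mapped in mammalian cells.

Mutate only the validated fragments. Two hundred residues give 3,800 substitutions, which you should tile to fit your oligo and read lengths and cover with 100-fold excess transformants. Sort myc-positive, antibody-low cells from duplicate libraries, and sequence the myc-positive reference too. Mutations that knock out noncompeting conformational antibodies together usually indicate misfolding.

Allow six weeks for the pilot, four for the library, four for sorting and three for analysis. Put all six antibodies in the first sequencing run and save the second for repeats.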